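Can an inhibitor stop inhibiting while it's still in the dish? Apparently so. Zebrafish larvae spending days in flavopiridol, which blocks a phosphate-adding enzyme, can recover that enzyme's mark despite daily redosing. They may be making extra enzyme.

Fruit flies in unbroken cold and short days do something outwardly similar. Egg development dwindles over three weeks, then picks up again, probably because dormancy weakens. The mechanisms needn't match, but in each case constant conditions fail to give constant suppression.

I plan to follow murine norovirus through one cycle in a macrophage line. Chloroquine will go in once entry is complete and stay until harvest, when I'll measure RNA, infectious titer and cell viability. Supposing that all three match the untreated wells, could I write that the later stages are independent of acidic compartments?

I'd be assuming that a treatment stays as potent as when it began, although responses often wane. My macrophages could be like the larvae or flies, partly recovered by the time the important events happen. I would then overlook a dependence.

I could write only that yield was unchanged under that schedule. For a picornavirus, ammonium chloride can look harmless throughout infection yet strongly inhibit when first added during exponential growth. That's grounds for suspicion here, and no more. I'll map the growth curve, start chloroquine at closely spaced times before, across and after the rise, and harvest together. I'll claim independence only if every addition does nothing and the vesicles are verifiably neutralized.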